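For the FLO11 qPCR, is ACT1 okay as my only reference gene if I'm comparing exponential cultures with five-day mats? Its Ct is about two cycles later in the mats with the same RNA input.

No, I wouldn't rely on ACT1 alone here. Its transcript commonly falls as yeast become nutrient limited, and a five-day mat contains many starved or slowly growing cells. Two cycles is about a fourfold difference, so if that drop is specific to ACT1, it would inflate your apparent FLO11 induction by about that much.

I would test TAF10, ALG9, TFC1 and UBC6, which are established candidates for comparing growth phases in S. cerevisiae. Run them on your existing cDNA, with at least three biological replicates per condition, and check that primer efficiencies are around 90 to 110%. Choose the best two or three using geNorm or NormFinder, and normalize to the geometric mean of their relative quantities.

That plate will also help explain the shift. If the others hold steady while ACT1 moves, drop ACT1. If they all come up about two cycles later, the mats may have less mRNA per microgram of total RNA, or their RNA may be degraded or carrying inhibitors. Check integrity on a gel and run a tenfold cDNA dilution, which should add about 3.3 cycles. A clearly smaller shift suggests PCR inhibition, so clean up the RNA and repeat the reverse transcription. An external RNA spiked equally into each sample before reverse transcription will reveal problems at that step too.

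If the RNA is sound and everything still shifts together, use the combined references and describe the result as FLO11 relative to those transcripts, showing the raw Ct values as well. Include DNase treatment and no-RT controls, since FLO11 has no intron to help distinguish cDNA from genomic DNA, and keep its primers outside the central repeats.

For your next harvest, sample the mats consistently, ideally taking rim and hub separately. They differ in growth state, so a changing mixture of the two can add scatter even with good references.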